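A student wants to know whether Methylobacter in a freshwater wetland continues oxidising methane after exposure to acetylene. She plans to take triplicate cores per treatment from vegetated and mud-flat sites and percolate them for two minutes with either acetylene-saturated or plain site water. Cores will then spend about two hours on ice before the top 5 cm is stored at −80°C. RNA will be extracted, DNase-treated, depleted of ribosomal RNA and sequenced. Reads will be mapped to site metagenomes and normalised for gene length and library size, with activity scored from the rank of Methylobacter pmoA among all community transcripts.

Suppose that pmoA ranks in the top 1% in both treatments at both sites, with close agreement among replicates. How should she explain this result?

The comparison assumes that pmoA transcript rank tracks methane oxidation in the same way in both treatments. Acetylene breaks that link. It is a suicide substrate that inactivates the methane monooxygenase protein without directly removing its messenger RNA. A fully inhibited cell can therefore contain as much pmoA message as an active one.

For the rank to reveal inhibition, the existing message would have to disappear before freezing. These cores receive two minutes of treatment and then go on ice, where both transcription and RNA decay slow sharply as they cool. The pmoA message starts out extremely abundant and can be relatively long-lived, so it might need to fall tenfold or more, as a rough estimate, to leave the top 1%. That requires over three half-lives, mostly in the cold. If other transcripts decay faster, its relative abundance could even rise. Identical handling does not cancel this error, because persistence leaves the control looking correctly active while hiding any shutdown in the treated cores.

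A two-minute percolation might also miss some sediment pores. Saturated water contains far more acetylene than inhibition requires, so this is probably secondary, and failed delivery is not needed to explain the result. Complete inhibition would give much the same ranks, with equally close replicates.

The likeliest explanation is that both treatments retain the abundant pmoA message made before exposure, while oxidation probably stopped wherever acetylene reached. The result supports Methylobacter having expressed pmoA at both sites, but it does not show continued oxidation or acetylene resistance. She should incubate treated and untreated material at field temperature and measure conversion of ¹³C-methane to ¹³CO₂, since net methane flux is confounded by acetylene also inhibiting methanogenesis. If oxidation persists, label incorporation into Methylobacter RNA would help establish whether that organism is responsible.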